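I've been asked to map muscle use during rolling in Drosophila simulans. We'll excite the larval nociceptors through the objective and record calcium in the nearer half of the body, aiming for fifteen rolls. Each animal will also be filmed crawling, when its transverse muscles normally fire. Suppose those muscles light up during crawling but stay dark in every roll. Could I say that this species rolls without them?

Poor indicator expression is the obvious objection, but a signal during crawling would dispose of it.

What bothers me more is that my stimulus and my window are on the same side. If a response is steered by where the stimulus falls, repeating it may just show me the same fragment fifteen times.

Melanogaster larvae roll toward nociceptive input, and with this arrangement about 80% of rolls show the facing muscles contracting, probably because nearby nociceptors respond more strongly. Their transverse muscles look silent in that view, yet reportedly brighten in relaxing views. I can only suspect the same of simulans, but I might announce a species difference that my trigger had created.

So I'll classify every roll as contracting or relaxing before excluding any. If relaxation is scarce, I'll collect more, provisionally six rolls per relaxing view, or try driving the Goro command neurons, which gives both views in melanogaster. Until I've examined both, I'll write only "undetected in contracting views".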